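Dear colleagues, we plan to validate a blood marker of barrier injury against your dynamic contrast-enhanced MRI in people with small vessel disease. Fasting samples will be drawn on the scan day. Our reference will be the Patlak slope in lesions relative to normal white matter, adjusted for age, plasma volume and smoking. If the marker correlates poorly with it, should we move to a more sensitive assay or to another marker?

Before replacing either, consider that your reference depends on an area but is corrected with a capacity. A few large channels can hold more than many small ones while offering less wall. Whenever channel width varies between samples, equalising capacity leaves area unequal, and may subtract some of the effect being sought.

The Patlak slope reflects permeability and vessel surface together, whereas plasma volume (vp) tells you what the vessels hold. Lesions can have fewer, wider vessels. If your most injured patients have both wider and leakier ones, adjustment could flatten their scores, and you might discard a good marker. That is only a possibility for your cohort, since centres disagree on whether vp rises or falls in lesions and their rims.

We suggest examining the reference first, because a slope difference removed by vp may still reflect leakier walls. Ask us for slope and vp from each region's averaged curve, check their directions, and plot one against the other. Report vp, then the regional contrasts and marker associations both with and without it, all with confidence intervals. If the marker is meant to track permeability specifically, book vessel architecture imaging too, so that we can divide each slope by a surface estimate.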